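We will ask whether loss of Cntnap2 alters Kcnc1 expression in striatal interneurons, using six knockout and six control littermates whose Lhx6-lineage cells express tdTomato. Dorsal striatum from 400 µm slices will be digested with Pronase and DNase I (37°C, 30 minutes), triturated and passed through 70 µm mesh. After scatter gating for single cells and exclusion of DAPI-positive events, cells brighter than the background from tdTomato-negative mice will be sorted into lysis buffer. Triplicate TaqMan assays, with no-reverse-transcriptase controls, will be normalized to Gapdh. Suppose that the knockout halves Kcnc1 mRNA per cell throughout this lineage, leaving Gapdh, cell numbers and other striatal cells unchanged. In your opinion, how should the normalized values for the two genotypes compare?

I start with what a fluorescence gate assumes. Sorting was developed on round, free cells such as lymphocytes, where each cell's fluorescence is its own. Striatal interneurons are a small minority with dense axonal arbors, and trituration tears these into red fragments that can cling to unlabelled cells. Such a cell could pass the singlet and DAPI gates and exceed a threshold set on tdTomato-negative tissue, which contains no red debris. So I would expect some contamination.

How much would it matter? Contaminating Gapdh lowers the normalized values in both genotypes, but with cell numbers and other cells unchanged, that factor should cancel. Only contaminating Kcnc1 systematically pulls the ratio toward one. Kcnc1 is strongly expressed in the fast-spiking parvalbumin interneurons within this lineage, and much more weakly in spiny projection neurons and glia. If I assume, roughly, that a contaminant carries a tenth as much as the average labelled cell, a sort that is only half pure gives a ratio of 0.55. To reach 0.75, contaminants would have to outnumber real cells about ten to one, which seems unlikely and should show up as a dominant dim population on the sorter.

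I also wonder whether dissociation could favour different interneuron subtypes in the two genotypes. Fragile parvalbumin cells may well be under-recovered, but a shared loss cancels because the halving applies throughout the lineage. Nothing given suggests a survival difference approaching twofold.

I therefore expect knockout Kcnc1/Gapdh to be about half the control value, roughly 0.5 to 0.6, or a ΔCt close to one cycle higher. Gating on the distinctly bright population and checking a projection neuron marker such as Ppp1r1b would document purity, but the comparison should work as planned.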